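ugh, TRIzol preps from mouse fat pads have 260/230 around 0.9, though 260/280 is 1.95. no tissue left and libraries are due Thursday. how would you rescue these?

I'd reprecipitate them with ethanol, which takes about two hours. That pattern usually means guanidine carryover, perhaps with a little phenol, and the RNA itself is probably fine.

Check the concentration first, though. Fat yields little RNA, and below about 20 to 30 ng/µl even trace salt wrecks the ratio, so clear, dilute samples may be usable as they are. A peak shifted towards 270 nm, or a NanoDrop value well above the Qubit's, suggests phenol.

Try this on half of your most plentiful sample before committing the rest:

1. Bring it to 100 µl with RNase-free water. If it's cloudy or oily, extract once with an equal volume of chloroform and keep the upper phase.

2. Add 10 µl of 3 M sodium acetate at pH 5.2, 1 µl of GlycoBlue and 300 µl of ethanol. Leave it at -20 °C for an hour, or overnight if RNA is scarce.

3. Spin at 12,000 g or more for 30 minutes at 4 °C. Save the supernatant until you've confirmed recovery.

4. Wash twice with 1 ml of 75% ethanol, dislodging the pellet and spinning for five minutes each time, since the washes remove the salt.

5. Spin briefly, remove the last droplets, air dry for about five minutes and dissolve in 15 to 20 µl of water.

6. Quantify by Qubit and check integrity on a TapeStation or Bioanalyzer.

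If you have a Zymo RNA Clean & Concentrator or RNeasy MinElute kit handy, that's faster and better for phenol. Use the protocol that retains small RNAs if you need them.

Treat all the samples alike, and don't lose material chasing 2.0 with repeated cleanups. If the RNA is intact, go ahead even with a lowish ratio, particularly for poly(A) libraries, where the bead washes remove most carryover before any enzyme sees it.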